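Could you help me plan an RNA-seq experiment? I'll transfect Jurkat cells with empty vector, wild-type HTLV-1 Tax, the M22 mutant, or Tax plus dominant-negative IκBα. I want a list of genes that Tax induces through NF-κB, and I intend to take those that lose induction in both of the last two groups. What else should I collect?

Collect protein. NF-κB stabilizes Tax, and both groups end up with less of it despite near-normal Tax transcripts, so your overlap could include genes that merely need abundant Tax. Because this varies between labs, blot your own harvests before sequencing. If Tax is lower, my suggestion, as yet unvalidated, is to add unblocked cultures with decreasing wild-type plasmid, constant total DNA and comparable Tax-positive fractions. Plot each gene's induction against measured Tax protein, and shortlist genes whose blocked samples fall well beneath their curves.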